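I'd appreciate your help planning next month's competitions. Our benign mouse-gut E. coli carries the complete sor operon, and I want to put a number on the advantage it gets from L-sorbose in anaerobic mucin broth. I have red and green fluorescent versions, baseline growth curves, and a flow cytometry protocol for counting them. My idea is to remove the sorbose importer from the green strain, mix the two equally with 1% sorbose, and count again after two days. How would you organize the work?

Change the deletion first, since that matters most. An importer mutant can continue using sorbose, probably through other phosphotransferase systems, and conceal most or all of the advantage.

1. Make an in-frame deletion of sorE. Its reductase is the earliest step after entry without an obvious backup. Check that glucose growth is normal and that restoring sorE restores sorbose growth.
2. Follow washed cells for 72 hours with sorbose as their sole carbon source, including the parent and tubes without carbon. This target has little validation across strains and concentrations.
3. Measure sensitivity in separate broth cultures, since stalled sugar phosphate may harm the mutant. Compute R = growth-curve area with sorbose / area without. You want the mutant within replicate error of one. Higher suggests leftover use, and lower means inhibition.
4. If it is inhibited, look below 1% for a concentration that spares it and still benefits the parent.
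5. Compete with and without sorbose, dividing the final green-to-red ratio by the initial one. Expect about one without sugar. If inhibition remains, describe your number as the joint effect of lost food and sorbose sensitivity.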